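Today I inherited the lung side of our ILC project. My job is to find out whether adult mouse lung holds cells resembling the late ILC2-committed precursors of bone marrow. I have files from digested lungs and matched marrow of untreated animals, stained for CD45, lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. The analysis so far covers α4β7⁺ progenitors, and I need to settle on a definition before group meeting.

I should gate live CD45⁺ cells as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ and leave α4β7 open. In marrow, gaining IL17RB goes with losing α4β7, so the inherited analysis could hide the very cells I am seeking. IL18Rα outlasts commitment and disappears only after ST2 is up, so I want it positive. The lung population's identity is more presumptive. I will compare α4β7 across fractions in both tissues, and call these cells candidates until I have sorted fresh ones and checked that they produce ILC2s in culture.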